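A linker lying backwards in a binding groove caught my eye today. Crystallographers fuse a peptide to the protein 14-3-3 and let a kinase phosphorylate it, but the linker can bind instead, probably because it gets a phosphate too. What I take from this is that a catalyst recruited for one change may make others.

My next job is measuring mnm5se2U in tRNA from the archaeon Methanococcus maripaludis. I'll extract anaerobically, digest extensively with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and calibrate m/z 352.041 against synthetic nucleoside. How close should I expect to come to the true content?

I too am trusting enzymes to make a single product, and whatever else they make will escape my count. My cocktail corresponds to the kinase, and my free nucleoside to the intended phosphopeptide. I suspect I'll read low and underrate selenium incorporation.

The analogy can't supply the mass, but this digestion can release mnm5se2U as an unidentified product 154 Da heavier, even with the resistant dinucleotide nearly gone and spikes recovering well. The evidence is thin, so my archaeon needs checking. I can't remove the susceptible part as one would redesign a linker, because it's my analyte.

I'll search the entire chromatogram at 506.0 ± 0.2 and at 658.066 for the dinucleotide, confirming selenium's isotope pattern. If either is substantial, my calibrated figure is only a minimum.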